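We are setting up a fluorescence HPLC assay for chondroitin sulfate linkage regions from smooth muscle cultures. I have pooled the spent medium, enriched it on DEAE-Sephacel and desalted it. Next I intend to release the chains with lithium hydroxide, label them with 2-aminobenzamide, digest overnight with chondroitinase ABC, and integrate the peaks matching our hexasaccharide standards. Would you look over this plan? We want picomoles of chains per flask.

Add a nuclease step first. DEAE retains nucleic acids from the medium, and they can inhibit chondroitinase so strongly that most labeled remnants remain octasaccharides overnight. Integrating only hexasaccharides would then undercount your chains.

Give the desalted pool two hours with benzonase at 37 °C in 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2. Heat-inactivate, ultrafilter, and continue as planned. The effect is not well characterized across cultures, so carry an untreated aliquot alongside. Identify any additional labeled peaks and count longer linkage remnants too.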